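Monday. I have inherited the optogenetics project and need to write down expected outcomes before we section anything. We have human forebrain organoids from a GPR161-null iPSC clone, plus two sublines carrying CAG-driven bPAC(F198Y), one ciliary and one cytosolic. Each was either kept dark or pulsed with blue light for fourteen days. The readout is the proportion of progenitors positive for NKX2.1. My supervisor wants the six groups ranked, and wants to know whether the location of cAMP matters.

My first instinct is to rank by location and leave the lit cytosolic group near the top. But that borrows a rule from fish and cultured cells. In these organoids, weeks of elevated cAMP oppose ventralisation even when the source is cytosolic bPAC or forskolin. Our promoter is strong and our exposure long, so I should first ask where a cyclase is active at all.

That puts the parent highest, lit or dark. The dark sublines come level with it or slightly below, allowing for residual activity. Both lit sublines go at the bottom, in no particular order.

For the location question, I will subtract the lit ventral fraction from the dark fraction within each subline, then estimate the construct-by-light interaction with its confidence interval. A ciliary response alone would show only sufficiency, and a nonsignificant interaction would not prove equal potency.

There is little evidence on the size of these effects, so our counts must supply it. If both sublines respond, I will propose dimmer light, with cAMP measured in both compartments.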